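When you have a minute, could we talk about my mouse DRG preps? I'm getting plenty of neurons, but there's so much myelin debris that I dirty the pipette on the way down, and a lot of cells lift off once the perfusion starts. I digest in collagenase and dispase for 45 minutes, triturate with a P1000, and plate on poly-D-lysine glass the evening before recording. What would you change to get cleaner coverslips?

I'd add a BSA cushion to remove the myelin, and put laminin on top of the poly-D-lysine to hold the cells. Your digestion is giving a good yield, so I'd leave that alone at first.

Here is how I'd run the next prep:

- Trim the roots and nerve stumps close to each ganglion, since they supply most of the myelin.
- Triturate gently, about 8 to 10 passes. Let the chunks settle, collect the suspension and rework only what remains, ideally with a fire-polished Pasteur pipette.
- Layer about 1 mL of suspension over 2 to 3 mL of 15% BSA in medium, and spin at roughly 300 g for 10 minutes with the brake off. The neurons pellet while the myelin stays near the interface. Remove that band first so it doesn't fall onto the pellet, then take off the rest and wash once.
- Rinse the poly-D-lysine well, then coat with laminin at 10 to 20 µg/mL for 1 to 2 hours at 37 °C. Don't let the laminin dry.
- Plate in a 30 to 50 µL drop and allow about an hour in the incubator before gently adding medium. This also concentrates the cells, making up for some loss in the cushion.

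At the rig, start the perfusion slowly and build to around 1 mL/min, with the inlet pointing away from the cells. Let loose debris wash off for a few minutes, and put positive pressure on the pipette before it enters the bath, because a lot of dirt is picked up at the surface.

If cells still lift, watch where it happens. Loss near the inlet or with surges in the suction points to flow, whereas loss everywhere suggests the coating, so try acid-washed glass and fresh laminin. If myelin remains the problem, a 12.5% over 28% Percoll gradient is a good alternative, though it takes a little more handling.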